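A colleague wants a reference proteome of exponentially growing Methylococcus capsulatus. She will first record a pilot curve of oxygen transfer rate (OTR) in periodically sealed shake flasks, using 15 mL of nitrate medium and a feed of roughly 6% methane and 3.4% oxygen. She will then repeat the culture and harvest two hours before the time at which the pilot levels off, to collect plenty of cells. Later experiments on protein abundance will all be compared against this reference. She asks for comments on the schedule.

The harvest needs to be earlier. With this organism and gas, OTR starts losing pace roughly six to nine hours before it flattens. Cells collected two hours before the plateau will already have left exponential growth, and every later comparison would inherit that mislabelled reference.

She should plot the pilot as ln(OTR) against time and locate the end of the first straight rise. That is the limit of her sampling window. Any growth rate used for scheduling must come from the same stretch, because including the rounded part lowers it.

The pilot should also include smaller and larger fills, aligned for differences in lag. If larger ones plateau lower, near ceilings calculated as transfer coefficient times oxygen saturation concentration, and methane transfer has room to spare, the plateau is set by oxygen transfer. If all bend alike, she should vary nitrate to see whether the bend moves.

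I would approve the plan with the harvest moved inside the first straight rise for her 15 mL fill, confirmed on the harvested flasks' own traces.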